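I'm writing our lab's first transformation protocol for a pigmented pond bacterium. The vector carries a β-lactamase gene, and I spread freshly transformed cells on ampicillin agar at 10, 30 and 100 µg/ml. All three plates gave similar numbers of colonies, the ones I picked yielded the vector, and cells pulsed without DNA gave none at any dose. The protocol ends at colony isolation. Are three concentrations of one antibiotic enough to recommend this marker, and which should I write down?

They are enough here, and 30 µg/ml is a sensible choice.

A short ampicillin series can mislead when the marked cells and the control stop growing at the same step. A narrow selection window might then lie between two doses, or the gene might protect against carbenicillin, or only in broth. Before rejecting a β-lactamase on that evidence, you would titrate both drugs closely, on plates and in liquid.

Your two populations separate at every dose, however. The control is already dead at 10 µg/ml, and real transformants still come up at 100 µg/ml, so the window spans at least tenfold. You also measured it with fresh transformants and recovered the vector, which is exactly the task your readers will perform. Screening another drug would not change your recommendation.

Write that the marker is usable with ampicillin at 30 µg/ml, and name the strain and the agar. Include the ordinary instructions to use fresh plates, run a no-DNA control and restreak the colonies before storing them.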